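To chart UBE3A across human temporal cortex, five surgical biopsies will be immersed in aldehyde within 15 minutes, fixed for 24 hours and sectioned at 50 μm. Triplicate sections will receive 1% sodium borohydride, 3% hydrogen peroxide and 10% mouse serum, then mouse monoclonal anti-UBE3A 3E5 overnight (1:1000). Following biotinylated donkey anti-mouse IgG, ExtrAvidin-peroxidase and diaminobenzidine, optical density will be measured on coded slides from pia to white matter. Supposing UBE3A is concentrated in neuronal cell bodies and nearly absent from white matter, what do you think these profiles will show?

Let's ride along with a UBE3A molecule in a neuron. We spend up to 15 minutes without a blood supply, too briefly for much degradation, and then aldehyde fixes us in place. Borohydride quenches leftover aldehydes and peroxide suppresses endogenous peroxidase. So far, we're still where we belong.

Then 10% mouse serum floods the section, bringing very roughly a few hundred micrograms of mouse IgG per millilitre. Some sticks throughout both grey and white matter, as blocking proteins do. Our own antibody arrives next, at roughly a microgram per millilitre, and binds us.

Now let's become the donkey anti-mouse secondary. We can't distinguish 3E5 from the mouse IgG coating the tissue, so we bind both, and peroxidase deposits diaminobenzidine wherever we land. Washing removes much of the serum, but with such a large starting excess and amplified detection, even a small retained fraction matters. If serum is also in our diluent, free IgG captures us before we reach the primary, weakening the real signal.

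We should therefore expect diffuse brown background and high, fairly flat profiles from pia into white matter, with the true neuronal pattern and the drop at the white matter largely masked. Those profiles would not chart UBE3A. A section given mouse serum but no primary should look nearly as dark. We should block with normal donkey serum instead and confirm that the no-primary control is pale. Then we'd expect low density in layer I, higher density through the neuron-rich layers and a steep fall in white matter.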